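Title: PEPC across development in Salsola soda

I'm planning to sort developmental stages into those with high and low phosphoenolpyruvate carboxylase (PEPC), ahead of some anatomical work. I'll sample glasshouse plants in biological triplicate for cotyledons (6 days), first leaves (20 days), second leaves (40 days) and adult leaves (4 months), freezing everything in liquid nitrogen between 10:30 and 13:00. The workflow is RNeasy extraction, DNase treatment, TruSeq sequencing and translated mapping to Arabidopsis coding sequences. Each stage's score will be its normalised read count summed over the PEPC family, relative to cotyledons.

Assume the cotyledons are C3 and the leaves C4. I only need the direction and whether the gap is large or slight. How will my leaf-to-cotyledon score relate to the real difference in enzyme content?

The signal begins as PEPC messenger RNA, which is very abundant in C4 mesophyll and modest in C3 tissue. Freezing preserves it, and the narrow sampling window limits daily variation. Extraction leaves the enzyme behind and may recover less RNA from succulent leaves, but should not selectively lose PEPC transcripts. Neither should DNase treatment or library preparation.

At mapping, reads could be lost through divergence or assigned to the wrong Arabidopsis paralogue. PEPC is well conserved at the protein level, however, and summing the family recovers misassigned reads. That sum includes housekeeping isoforms, but so does total enzyme content.

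The remaining risk lies between transcript and protein. Young leaves can transcribe heavily before enzyme accumulates, while adult leaves can retain enzyme as transcription falls. This could reorder the leaf stages, but would need to be roughly tenfold to erase a typical C3 to C4 difference. That is unlikely, because C4 PEPC accumulation is driven largely by transcript abundance.

The score should therefore give the right direction and correctly show a large gap, with leaves roughly severalfold to tens of times above cotyledons. Cotyledons can be classed as low and leaves as high, although the exact enzyme ratio may differ.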